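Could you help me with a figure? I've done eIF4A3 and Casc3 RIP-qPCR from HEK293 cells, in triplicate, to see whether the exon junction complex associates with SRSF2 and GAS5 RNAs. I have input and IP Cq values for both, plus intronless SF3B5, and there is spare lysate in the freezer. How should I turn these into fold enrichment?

Use the spare lysate to repeat both IPs beside an equal amount of matched IgG. For each amplicon, plot specific percent input divided by IgG percent input.

Keep SF3B5 as a comparison transcript. Both proteins crosslink weakly to intronless RNAs as a class, so dividing by one can shrink real enrichment.

The evidence is mixed, and SF3B5 itself can look negative in qualitative native RIP, so its bias might be trivial. Trust it as a negative only once its recovery proves close to IgG and unaltered by confirmed knockdown of the precipitated protein.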